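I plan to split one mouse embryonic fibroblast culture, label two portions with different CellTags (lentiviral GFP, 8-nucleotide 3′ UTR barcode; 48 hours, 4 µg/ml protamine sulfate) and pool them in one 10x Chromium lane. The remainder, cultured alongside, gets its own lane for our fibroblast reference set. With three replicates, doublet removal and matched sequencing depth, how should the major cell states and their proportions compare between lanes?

Your tagged cells experience a few things that the reference cells don't, and the one I'd weigh most is the virus preparation. Fibroblasts can sense viral nucleic acids and plasmid carried over from packaging, so some interferon-stimulated genes could rise. To change your answer, that response would have to be strong enough to create a separate cluster or arrest a sizeable share of the culture. A replication-defective vector at an ordinary labelling dose usually causes a much milder response, and GFP and an eight-base barcode add little burden. A large volume of crude supernatant would also bring spent medium, so keep the feeding schedule and serum level matched.

Protamine sulfate deserves a thought too, because a polycation binds cell-surface heparan sulfate as well as virus, and can affect growth-factor signalling or damage membranes. However, 4 µg/ml is a low, routine transduction dose that fibroblasts generally tolerate well. It would need to kill or stall particular subpopulations appreciably within about two divisions, which is unlikely.

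Finally, filtering on CellTags could favour the cells that transduce best or yield the most RNA. Lentivirus infects both dividing and non-dividing fibroblasts, so this bias should be modest if most cells are labelled. You can check it by comparing all pooled singlets with the tag-assigned subset. Use the same doublet-removal method for the lane comparison, since only the pooled lane offers barcode-based detection.

I'd expect the same major cell states in similar proportions in both lanes, with the two tagged portions intermingling with each other and with the reference. Small differences in cycling fraction or interferon-responsive transcripts are possible, but they should not reorganise the population. Harvest at similar confluence and leave the GFP and CellTag features out of clustering, and the untagged lane should serve well as your reference.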